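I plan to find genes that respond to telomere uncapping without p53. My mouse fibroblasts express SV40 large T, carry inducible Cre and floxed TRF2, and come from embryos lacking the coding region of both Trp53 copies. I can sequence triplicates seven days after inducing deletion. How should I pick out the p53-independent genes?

Best answer: Claiming independence in cells that carry an inhibitor usually gives me pause, because suppressed activity can survive and do real work. The "kinase-dead" LKB1 mutant K78I, for instance, still restores gene expression, probably through leftover catalysis. Similarly, ordinary large T fibroblasts induce p53 targets and stop dividing after TRF2 loss, probably because persistent damage activates some of their restrained p53.

That requires an intact p53 gene, however, and your cells have none. Large T alone wouldn't make them null, but their genotype does. Run the standard differential expression analysis of TRF2-deleted against undeleted cultures, with your usual false discovery threshold. Whatever responds, including Cdkn1a if it appears, is responding without p53 in this line.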